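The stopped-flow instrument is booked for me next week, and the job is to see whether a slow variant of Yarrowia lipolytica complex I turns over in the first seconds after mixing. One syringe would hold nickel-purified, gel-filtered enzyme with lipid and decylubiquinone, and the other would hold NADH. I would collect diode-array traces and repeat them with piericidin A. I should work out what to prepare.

The donor syringe needs deamino-NADH (dNADH). NDH2, the alternative NADH dehydrogenase, can follow Yarrowia complex I through both of those columns. It reduces quinone with NADH and is largely insensitive to piericidin, so an inactive variant can give a convincing trace that looks resistant. Faster mixing won't tell me which enzyme consumed the NADH. A clean native gel won't help either, because carryover occurs in samples that look homogeneous.

Complex I oxidizes dNADH and NDH2 uses it poorly, so the swap largely removes the false rate. With equal-volume mixing, I'll load 400 µM dNADH against 400 µM decylubiquinone to get 200 µM of each. For inhibited shots, I'll put piericidin A in both syringes at 1 µM. I'll extract 340 minus 380 nm and convert slopes using 4.81 mM⁻¹ cm⁻¹ and the cell's path length.

A small background will remain, so I need wild type at the same concentration. I'll record four sets, variant and wild type with and without inhibitor, and count as turnover a piericidin-sensitive slope steeper than that of inhibited wild type.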